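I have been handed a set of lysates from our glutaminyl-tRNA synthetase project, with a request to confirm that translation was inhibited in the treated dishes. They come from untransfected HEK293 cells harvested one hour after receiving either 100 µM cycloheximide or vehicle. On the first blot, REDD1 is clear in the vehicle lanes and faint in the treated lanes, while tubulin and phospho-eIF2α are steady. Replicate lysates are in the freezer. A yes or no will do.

The usual check is to see whether a short-lived protein disappears, and its weakness is that abundance depends on degradation as well as synthesis. Over days of synthetase knockdown, both can adapt, and REDD1 can look normal even though most translation has gone. For samples like those, I would need to measure label incorporation directly.

These cells, however, had no knockdown and only one hour of drug. That is an acute block, in which existing REDD1 decays and is not replaced. REDD1 is a suitable reporter here, so I will finish the job by blotting.

1. I will match each treated lysate to the vehicle sample from the same experiment, since starting REDD1 levels vary with culture conditions.

2. I will assay protein concentration and run equal amounts of each pair on one gel. One hour is too short for the bulk of the proteome to change much, so this is a fair comparison.

3. After transfer, I will stain for total protein, then probe for REDD1 and tubulin. I need an exposure in which the vehicle bands are clear but unsaturated.

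4. I will subtract local background, normalize each REDD1 band to its lane's loading signal, and divide the treated value by the vehicle value.

5. I will check that the drop holds across the replicates. Long-lived tubulin should stay put. The steady phospho-eIF2α is no concern, because cycloheximide stops elongation at the ribosome and does not need that phosphorylation to work.

If the replicates agree with the first blot, my answer is yes, and I will write, "REDD1 fell within one hour of cycloheximide addition, as expected for an acute translation block." I will not turn the band ratio into a percentage of global synthesis, and nobody has asked for one. This request needs no isotope labeling or multiday dose series.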